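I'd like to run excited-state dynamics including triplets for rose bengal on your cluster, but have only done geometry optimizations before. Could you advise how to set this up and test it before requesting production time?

I'd use surface hopping in SHARC on a linear vibronic coupling (LVC) model built from TDDFT, after a static pilot study. Rose bengal's singlet lives for roughly 100 ps in water and longer in alcohols, while on-the-fly TDDFT trajectories typically reach about 1 ps and could show almost no crossing.

I'd prepare it in this order:

- Optimize the dianion, the form in neutral water, and calculate frequencies. PBE0-D3/def2-SVP with continuum solvent is a reasonable start.
- Calculate about ten singlets and ten triplets in ORCA with Tamm-Dancoff TDDFT and spin–orbit coupling. Add roots until the iodine lone-pair (nπ*) and carbon–iodine σ* states appear, since the low ππ* states usually couple far more strongly to these than to each other. Use ZORA with matching all-electron bases, since an ordinary iodine core potential can badly underestimate the couplings.
- Check state ordering and singlet–triplet gaps against CAM-B3LYP, a larger basis with diffuse functions and, ideally, ADC(2), matching states by orbital character. Functionals with little exact exchange can put the charge-transfer nπ* states too low, exaggerating their mixing, even when absorption looks right. If that happens for rose bengal, try BHLYP or M06-2X. Absorption peaks near 550 nm in water, but TDDFT commonly overshoots xanthene energies by around 0.4 eV.
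- Build the LVC model, including the strongly coupled high states, which takes about 200 displaced calculations with central differences. Compare it with direct TDDFT at 20 sampled geometries, and remove soft torsions that behave badly.
- Run ten Wigner-sampled trajectories from the bright state for 1 ps with 0.5 fs steps and a decoherence correction. Check energy conservation, restarts and that the stored singlet–triplet couplings are nonzero.

For the allocation, time one TDDFT job with the final state count on 8, 16 and 32 cores, starting with 4 GB per core. Multiply the most economical cost by the number of calculations, add about 300 inexpensive LVC trajectories of 100 ps, and allow 50% for reruns. Include those timings and your software requirements in the request.

Long trajectories can suffer from zero-point energy leakage, so compare the result with a golden-rule rate from ORCA's ESD module. If you only need the crossing rate, that calculation can replace the dynamics. Reserve on-the-fly runs for large motions such as carbon–iodine cleavage: at ten minutes per step on 16 cores, each picosecond costs over 5,000 core hours.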